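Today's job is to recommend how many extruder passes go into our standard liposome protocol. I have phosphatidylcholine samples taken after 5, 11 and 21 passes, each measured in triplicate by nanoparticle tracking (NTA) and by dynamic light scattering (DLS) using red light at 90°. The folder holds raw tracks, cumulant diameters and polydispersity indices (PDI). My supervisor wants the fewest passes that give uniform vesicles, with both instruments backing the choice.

A rushed answer could lock too few passes into the protocol. If I reweighted the tracking data by thin-shell scattering to resemble DLS, I should expect relative variances roughly 40% below the PDIs, and little gain in agreement on size. A sample with a PDI near 0.2 might then clear the 0.1 threshold.

So I will base the choice on number weighting. For each replicate, I will run iterative maximum likelihood from a uniform guess until chi-squared between observed and modelled mean squared displacement histograms moves by less than 1%. Next come the fractions pᵢ = Nᵢ/ΣNᵢ, the mean diameter m = Σpᵢdᵢ and the relative variance RV = Σpᵢ(dᵢ − m)²/m².

I expect m to be up to a fifth below the cumulant diameter, or 25–40% below if an early sample's PDI nears 0.3. If RV and PDI differ by more than about 0.08, I will run bead standards and look for aggregates.

I will recommend the earliest pass count at which RV and PDI both stay under 0.1 across replicates. If none qualifies, I will say so.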